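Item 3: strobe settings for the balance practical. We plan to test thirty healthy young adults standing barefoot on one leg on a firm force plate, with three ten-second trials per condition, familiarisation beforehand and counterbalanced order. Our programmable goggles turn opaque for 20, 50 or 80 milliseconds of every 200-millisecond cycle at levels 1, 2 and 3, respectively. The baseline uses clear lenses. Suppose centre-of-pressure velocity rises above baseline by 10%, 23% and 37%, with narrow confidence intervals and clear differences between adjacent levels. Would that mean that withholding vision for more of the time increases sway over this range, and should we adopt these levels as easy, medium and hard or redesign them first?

Let's start with what actually changes between levels. The cycle stays at 200 milliseconds, so we are always strobing at 5 Hz, with vision withheld for 10%, 25% and 40% of the time. Had the rate changed too, we could not have separated lost vision from flicker frequency. Each blackout does lengthen as the opaque fraction grows, but at a fixed rate that is simply how we withhold more vision, and we are not claiming that the same result holds for every timing pattern.

Could the comparison with clear lenses mislead us? Some of the first 10% might reflect the distraction of flicker, but all three levels flicker, and velocity keeps rising between them. Average light reaching the eye also falls, although a 40% reduction in a normally lit room is small for the visual system and unlikely to explain such a gradient. Fatigue and learning could produce a trend, but we have familiarisation and counterbalancing, so neither should line up with level.

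Then there is the measurement. Ten seconds is short for describing slow postural drift, but mean velocity settles comparatively quickly, and we have three trials per condition in thirty people. Plate noise should be much the same throughout, and noisy estimates would not give us the narrow intervals we are supposing. Velocity reflects corrective activity as well as body movement, which suits a practical about how hard it is to balance.

As for the labels, we need an ordered set of distinguishable challenges. Steps of 13 and 14 percentage points, with adjacent levels clearly separated, give us that, even if an occasional individual ranks them differently.

Yes, we could confidently conclude that withholding vision for more of each cycle increases sway, measured as centre-of-pressure velocity, over this range at 5 Hz. We should adopt the three levels as easy, medium and hard without redesign. Because the goggles flicker, we should exclude anyone with a history of seizures or photosensitivity.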